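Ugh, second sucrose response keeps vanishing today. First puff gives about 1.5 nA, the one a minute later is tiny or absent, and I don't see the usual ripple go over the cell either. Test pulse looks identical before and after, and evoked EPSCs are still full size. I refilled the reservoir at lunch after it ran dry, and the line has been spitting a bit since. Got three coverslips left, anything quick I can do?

You've most likely got air in the sucrose line from when it ran dry. The missing ripple says the second puff isn't arriving, and the unchanged test pulse and EPSCs say the cell is fine.

- Move the outlet out of the bath, top up the reservoir and flush several line volumes into a waste dish, tapping the tubing, valve and connectors. Use a syringe if gravity won't shift the bubbles, and continue until the stream is smooth.
- Before using a coverslip, give three or four puffs a minute apart in a chamber of plain bath solution. Look for the ripple every time, since the fault appears after the pause.
- If it still fails, check that the reservoir is vented, tighten the fittings and make sure the valve clicks. Rinse or replace the tip in case sucrose dried there.
- If ten minutes doesn't fix it, switch to a spare primed line or a puffer pipette of sucrose.

Keep the three coverslips in the incubator until it passes, and wash the test sucrose out of the chamber. Let any refill reach room temperature, because cold solution releases bubbles. Exclude the pairs recorded since lunch, including the first responses, as those puffs may have been partial too.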